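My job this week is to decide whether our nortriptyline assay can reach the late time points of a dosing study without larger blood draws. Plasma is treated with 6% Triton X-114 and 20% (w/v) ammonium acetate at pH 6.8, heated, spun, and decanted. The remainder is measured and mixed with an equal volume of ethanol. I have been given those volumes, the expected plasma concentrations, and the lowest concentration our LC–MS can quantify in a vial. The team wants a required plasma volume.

These volumes come from whatever stays in a tube after pouring. At 20% ammonium acetate, the surfactant may separate with aqueous liquid on both sides, so the remainder could be extract plus a salty bottom layer. If those two were equal in volume, we would be getting about half the available enrichment, and I might request twice the plasma we need. The spreadsheet cannot tell me how the remainder divides, so I need fresh tubes.

I will begin by running spiked plasma, counting layers, and identifying the viscous phase. The evidence for this layering comes from a single plasma system, so my own tubes must decide. I will decant the top liquid and save it. Wherever there is a bottom aqueous layer, I will reach down with a microsyringe and slowly collect that too. After another spin confirms that no aqueous liquid remains, I will measure the surfactant volume, Vs, and only then add ethanol.

Next I need recovery, R, from spikes added before versus after extraction. I will test the saved layers for drug and assess matrix effects separately, since the instrument's limit must hold in real extract.

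On a plasma basis, theoretical preconcentration is Vplasma/Vs. Our ethanol addition makes the final volume about 2Vs, so the vial concentration is Cplasma × R × Vplasma/(2Vs). I will insert the lowest expected plasma concentration and compare the answer with our limit. If it clears the limit comfortably, the present draw is enough.

Otherwise, I need Vplasma of at least 2Vs × Climit/(R × Cplasma), and I must confirm that at the bench, because scaling up the surfactant also increases Vs. Before asking for more blood, I will try 10% salt at a pH near 10. That should favor recovery of this basic drug and may leave only two layers.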